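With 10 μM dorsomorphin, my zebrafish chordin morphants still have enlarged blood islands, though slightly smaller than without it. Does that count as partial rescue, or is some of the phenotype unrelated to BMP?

It may be partial rescue, provided the decrease holds across clutches, but the remaining enlargement isn't evidence of a BMP-independent effect. I'd consider these explanations in order:

1. BMP inhibition is incomplete or late. A 10 μM bath doesn't guarantee enough drug inside the embryo. The water-dissolved dihydrochloride can be much weaker with chorions on, though this may not apply to the free base in DMSO. Dechorionate before raising the dose, keeping some intact siblings at 10 μM to check. Start by 2 to 3 hpf, and try fresh drug at 5, 10 and 20 μM in buffered E3, using agarose-coated dishes.

2. Blood is pooling. Poor circulation can make the island look large, and dorsomorphin also inhibits VEGF signalling. Wash out at bud stage and measure gata1 expression at 10 to 12 somites, before flow begins.

3. The morpholino has side effects. Use the lowest effective dose and, if possible, compare with chordin mutants or crispants.

The quickest check is pSmad1/5 staining at shield to mid-gastrula in controls and morphants, each with and without drug. If treated morphants remain above untreated controls, you haven't cancelled the excess BMP. Treated controls should also become dorsalized. If they don't even with chorions off, try DMH1 or a low dose of noggin mRNA.

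Call it partial rescue if blinded measurements from three clutches shift consistently towards normal. I'd only pursue a BMP-independent cause if gata1 stays expanded with pSmad back to normal through gastrulation.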